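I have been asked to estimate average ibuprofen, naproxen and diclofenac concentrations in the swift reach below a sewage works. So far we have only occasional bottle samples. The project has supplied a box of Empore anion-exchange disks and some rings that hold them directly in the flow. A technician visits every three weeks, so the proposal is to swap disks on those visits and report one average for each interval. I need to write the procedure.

My first concern is whether there would be a usable disk to bring home. In a quick current, unprotected disks of this kind can start to deteriorate after a week or so. Changing the target from herbicides to drugs gives me no reason to expect a tougher disk. I will keep the open rings for detection checks lasting up to about four days and put 0.2 µm polyethersulfone membranes on everything else.

Little is known about how that lifetime varies between waters, and I cannot assume that even covered disks last three weeks. I will hang spares of both kinds in the reach and have them inspected.

The procedure will run as follows.

1. I will leave the membranes in methanol overnight and rinse them. The disks get acetone, methanol, water, 1 M sodium hydroxide and water, and then stay wet.
2. I will test whether 10 mL of 9:1 ethyl acetate/acetic acid recovers these drugs from spiked, dried disks, since that eluent is meant for herbicides. All the acetic acid must evaporate before methylation.
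3. I will expose covered samplers to spiked site water at a realistic flow and temperature, withdrawing them at intervals. I will replace the water before about a tenth is cleared and analyze it on both sides of each change.
4. Fitting M(t) = M∞(1 − exp(−kt)) to the collected masses will give each drug's half-time, ln(2)/k.
5. I will regress mass on time up to that half-time and divide the slope by the mean water concentration to obtain the sampling rate, Rs.
6. For field samplers, I will log disk condition, compare replicates and calculate the average as M/(Rs × t).

The visits probably need to be more frequent. Herbicide half-times can be just six days with a cover, and these drugs could be as quick. I will allow longer only where later points hardly alter the slope.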